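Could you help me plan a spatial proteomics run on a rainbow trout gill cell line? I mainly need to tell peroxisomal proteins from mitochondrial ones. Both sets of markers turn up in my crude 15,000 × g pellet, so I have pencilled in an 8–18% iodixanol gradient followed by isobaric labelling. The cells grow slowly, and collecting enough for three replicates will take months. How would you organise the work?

Try finely stepped differential centrifugation, which needs roughly a quarter of the cells. Mixed pellets can still give distinct profiles, probably because mitochondria are larger and sedimentation scales with diameter squared. Equilibrium gradients ignore size.

Homogenise gently in isotonic, detergent-free sucrose. After clearing at 200 × g, take nine pellets at forces rising to 120,000 × g, plus the supernatant. Quantify them together and normalise each protein's total to one.

Results vary between laboratories and may not transfer to trout, so blot a pilot for both organelles. Include endoplasmic reticulum and endosomal markers, which can track peroxisomes.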